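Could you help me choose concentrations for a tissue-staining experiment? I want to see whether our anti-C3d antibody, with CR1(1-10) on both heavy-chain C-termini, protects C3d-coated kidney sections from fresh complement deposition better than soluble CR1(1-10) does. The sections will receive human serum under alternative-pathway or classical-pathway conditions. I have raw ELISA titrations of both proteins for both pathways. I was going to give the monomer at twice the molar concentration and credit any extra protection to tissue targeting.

Your alternative-pathway control would be underdosed roughly three- to sixfold, which could masquerade as targeting. Two linked CR1 units typically give about 6 to 12 times the monomer's molar potency in that pathway, probably by engaging neighboring C3b molecules. Classical-pathway potency is only about doubled.

Start by fitting your titrations and calculating R = IC50(monomer) / IC50(fusion) for each pathway. Use moles of intact protein, curves from the same plate and identical serum dilution. If the alternative R is only 1 to 3, check for clipping before using that lot.

Then set monomer concentration = R × fusion concentration, separately for each condition. With 10 nM fusion, expect to need roughly 60 to 120 nM monomer under alternative conditions and 20 nM under classical conditions. Use your own ratios and bracket those concentrations, since plate potency may not transfer exactly to tissue.

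The bivalent mechanism is inferred, so include an untargeted bivalent Fc fusion and a single-CR1 fusion to separate valency from targeting. Also confirm C3d binding directly and check that the parent antibody alone does not inhibit.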